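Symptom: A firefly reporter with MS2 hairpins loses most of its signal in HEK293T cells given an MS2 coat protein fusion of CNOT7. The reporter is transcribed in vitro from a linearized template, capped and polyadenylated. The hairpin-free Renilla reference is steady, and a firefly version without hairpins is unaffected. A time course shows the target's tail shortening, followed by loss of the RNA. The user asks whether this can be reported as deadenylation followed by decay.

Yes, the ordinary reading applies. Reasoning from an enzyme's substrate misleads when the target is circular, because tethered CNOT7 can strongly repress an RNA that has no tail to remove. This reporter is linear and polyadenylated, and both tail shortening and RNA loss were measured directly.

Divide firefly/Renilla with CNOT7 by the same ratio with a neutral coat protein fusion, and report that value alongside the tail and RNA measurements. Describe the result as tethering-dependent deadenylation followed by decay. Nothing needs fixing.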